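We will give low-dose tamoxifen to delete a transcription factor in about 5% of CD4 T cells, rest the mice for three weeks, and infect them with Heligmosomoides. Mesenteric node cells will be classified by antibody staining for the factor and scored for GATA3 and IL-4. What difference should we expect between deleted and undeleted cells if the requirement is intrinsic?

Protein lingering after deletion is the obvious objection, but you classify cells by the protein itself.

I also considered that your reference cells share a self-reinforcing signal with the mutants. When most producers of such a signal are disabled, intact cells can stall too. In Th2 responses this probably reflects scarce IL-4, and it can conceal an intrinsic defect until a mixed chimera restores enough competent cells.

That requires losing a substantial share of the producers. Your mice keep the gene in 95% of CD4 cells, more than a standard mixed chimera would provide.

Expect the undeleted cells to respond normally and, if the requirement is intrinsic, the deleted cells to show a lower GATA3+ IL-4+ frequency. Proceed as proposed, pairing the two populations within each mouse.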